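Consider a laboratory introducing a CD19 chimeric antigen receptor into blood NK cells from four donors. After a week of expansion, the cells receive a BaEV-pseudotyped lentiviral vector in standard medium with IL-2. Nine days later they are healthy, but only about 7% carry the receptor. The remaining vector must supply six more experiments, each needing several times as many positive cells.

Ordinary medium is too thin for efficient transduction, and extra vector gives diminishing returns. Calibrate methylcellulose with a viscometer at 37°C, then add enough to bring the complete mixture, including cells and vector, to 3 centipoise. Incubate for 24 hours, wash and resume culture. Expect roughly fivefold more positive cells without detectable toxicity. Thicker mixtures work less well. Omit commercial enhancers, which achieve less alone and add nothing on top. The gain appears to require abundant envelope receptors, which NK cells have for BaEV. Evidence is limited, so include donor-matched unthickened wells.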